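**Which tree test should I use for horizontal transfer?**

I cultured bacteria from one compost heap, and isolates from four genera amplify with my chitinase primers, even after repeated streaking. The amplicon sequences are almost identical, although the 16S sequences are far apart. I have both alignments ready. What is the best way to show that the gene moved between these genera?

**Best answer:** First show that the gene is in those genomes. Traces of the same compost DNA could produce nearly identical amplicons from unrelated isolates, and neither streaking nor Sanger sequencing excludes that. A tree test would mistake it for transfer.

With so few isolates, sequence their genomes. Require the gene to have recognizable flanks and read depth around or above the chromosome's, and search the raw reads in case a plasmid failed to assemble. Compare gene and species trees using only the isolates that pass.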